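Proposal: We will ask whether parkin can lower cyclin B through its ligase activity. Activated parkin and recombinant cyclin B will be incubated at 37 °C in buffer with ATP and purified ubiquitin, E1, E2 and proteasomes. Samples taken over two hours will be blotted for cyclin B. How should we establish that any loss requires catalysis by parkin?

Review: The customary control is a catalytic-cysteine mutant, which means assigning an effect to one activity of a protein that has two. Such an alteration can disable both, so that their combined work is attributed to one. In glioblastoma cells, parkin C431S also impairs repression of cyclin transcription, and recovered cyclin can be mistaken for blocked degradation. There, one would move intact parkin out of the nucleus instead.

That mistake requires a gene being expressed. Your tubes contain no template, polymerase or ribosomes, and all the cyclin B is added at the start. Neither form of parkin has anything to repress.

Use the customary control. Run wild type and C431S at equal concentrations beside a reaction without parkin, and read loss confined to wild type as evidence that its ligase activity is required.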